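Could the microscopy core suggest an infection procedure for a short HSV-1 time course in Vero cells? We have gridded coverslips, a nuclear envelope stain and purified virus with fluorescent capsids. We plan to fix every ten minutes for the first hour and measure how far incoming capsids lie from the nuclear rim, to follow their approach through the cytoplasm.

Any series timed from one starting signal invites the question of what unobserved steps come between signal and readout, because each can add scatter. In HSV-1 expression studies, well-aligned entry still gives widely spread onset, probably owing largely to events after the genome reaches the nuclear interior.

That source of delay requires a readout that depends on those events. Yours has none, since the capsids are already fluorescent and you measure them before they release their genomes. Controlling when entry begins is the appropriate tool here.

Go ahead with conventional cold binding. Choose a dose that leaves individual capsids resolvable, bind for an hour at 4°C with rocking every 15 minutes, and wash once with cold PBS. Fix a starting coverslip, warm the rest promptly to 37°C, and count from that moment.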